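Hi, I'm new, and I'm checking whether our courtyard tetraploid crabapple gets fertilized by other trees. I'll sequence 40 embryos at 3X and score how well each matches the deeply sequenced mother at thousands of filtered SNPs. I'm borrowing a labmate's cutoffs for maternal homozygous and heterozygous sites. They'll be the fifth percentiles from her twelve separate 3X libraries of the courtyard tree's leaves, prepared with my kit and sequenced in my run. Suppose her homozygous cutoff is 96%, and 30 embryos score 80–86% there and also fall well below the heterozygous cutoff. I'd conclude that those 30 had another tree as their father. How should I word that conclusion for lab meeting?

At 3X, a tetraploid's reads will often miss an allele, especially one carried on only one of four chromosomes, so even a perfect clone will look imperfect at heterozygous sites. That would matter if the cutoffs came from deep sequencing or a diploid. Your labmate's come from the same tree, depth, kit and run, so they already include that dropout and the relevant sequencing error. A fifth percentile from twelve libraries is rough, and a few true clones could fall just beneath it, but your embryos miss by ten to sixteen points.

The biological alternatives are clonal seed, which some polyploid crabapples make, and self-pollination. Clones should score like the leaves. Selfing reshuffles the mother's alleles and can lower the heterozygous score, as can development from an unfertilized reduced egg, so that score alone would not establish an outside father. Neither process supplies new alleles where all four maternal copies are identical, however. Mismatches at 14–20% of those sites need another source, and errors in the mother's genotype would have affected the leaf scores too.

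Could that source be stray DNA? Seed coat is maternal and would pull the scores toward the leaf values. Endosperm can carry paternal alleles even around a clonal embryo, but traces would contribute too few reads at 3X to plausibly open this gap. Microbial reads would mostly fail to map, and low-level index swapping would also be too small an effect. Outside pollen explains the result comfortably.

You can state this confidently: "Thirty of 40 embryos (75%) were fathered by another tree. They matched the mother at only 80–86% of her homozygous sites, against a 96% cutoff from her own leaves sequenced at the same depth in the same run, and also fell well below the heterozygous cutoff. They carry alleles she lacks, which neither selfing nor clonal seed explains."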